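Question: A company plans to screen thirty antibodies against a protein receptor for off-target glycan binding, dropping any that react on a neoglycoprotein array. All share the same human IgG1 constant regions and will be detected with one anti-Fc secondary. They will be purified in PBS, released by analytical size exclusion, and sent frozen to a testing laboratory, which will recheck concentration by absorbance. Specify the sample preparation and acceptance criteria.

Model answer: Unequal detection is the natural first concern, but identical constant regions largely remove it.

The weakness is that any extra binding counts against a candidate, while a harsh step lies between manufacture and measurement. Such steps can themselves make proteins bind, probably by way of aggregates or partly unfolded molecules. With frozen shipment as that step, the screen would err toward finding cross-reactivity, and a good antibody could be discarded for something acquired in transit.

Preparation must allow for the fact that freezing unstabilized IgG can generate selective-looking false signals that size exclusion fails to flag. Measure concentration, retain an unfrozen reference, and add one part 1 M trehalose to four parts antibody before freezing. This gives 0.2 M, and avoids the absorbance interference of the alternative, 1% BSA. Ship quickly frozen aliquots, each for one thaw.

Acceptance should rest on the array. Include a well-characterized anti-protein control, purified and shipped identically, and locate artifact-prone spots by comparing fresh and deliberately stressed control. Before dropping a candidate that reacts only at those spots, retest it unfrozen, after preparative size exclusion or fresh expression.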